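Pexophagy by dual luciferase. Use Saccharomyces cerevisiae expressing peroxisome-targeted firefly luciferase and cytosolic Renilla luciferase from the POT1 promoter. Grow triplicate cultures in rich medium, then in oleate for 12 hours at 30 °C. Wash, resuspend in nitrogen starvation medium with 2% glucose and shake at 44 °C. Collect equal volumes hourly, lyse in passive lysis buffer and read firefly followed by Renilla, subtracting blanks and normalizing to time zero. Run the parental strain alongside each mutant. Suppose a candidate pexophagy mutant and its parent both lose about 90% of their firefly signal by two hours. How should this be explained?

Let's begin with what the light measures, which is folded, active luciferase. Delivery to the vacuole destroys that activity, but so does unfolding, and the luminometer cannot tell them apart.

Could the enzyme lose activity without autophagy? At 30 °C, we would expect modest background loss over two hours. But we are starving these cells at 44 °C. Firefly luciferase is very heat-labile and is inactivated within minutes to tens of minutes at such temperatures, even inside yeast. Being in a peroxisome does not shield it from heat. Meanwhile, glucose represses POT1, so little new enzyme replaces it. That is easily enough to explain a 90% loss, and such severe heat stress may impair pexophagy itself.

Can Renilla rescue the reading? It is a different protein in a different compartment, with its own heat sensitivity, so the ratio will not cancel the damage. If Renilla survives better, we could even mistake the result for selective peroxisome degradation.

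Now let's imagine a strain with no pexophagy whatsoever. We would still expect its firefly signal to collapse, just as we see in both strains.

So the likeliest explanation is heat inactivation of the reporter, and we have learned nothing about whether the mutant is defective. We should repeat starvation at 30 °C with an atg1Δ or atg36Δ control, which should retain signal while the parent loses it over several hours. Running that control at 44 °C too would confirm the artefact, and Pex14-GFP processing would provide an independent measure of vacuolar delivery.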